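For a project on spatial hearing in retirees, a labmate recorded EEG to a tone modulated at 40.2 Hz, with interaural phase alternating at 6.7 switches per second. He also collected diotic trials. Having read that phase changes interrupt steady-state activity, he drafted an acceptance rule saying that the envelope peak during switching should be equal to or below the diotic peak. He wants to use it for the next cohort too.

This rule could reject good recordings. Suppression follows isolated changes, whereas periodic switching at these settings tends to raise the peak modestly. A likely, though unconfirmed, contributor is the switching response's sixth harmonic, since 6 × 6.7 = 40.2 Hz.

For the next cohort, he should modulate at 80.4 Hz, where the harmonics have mostly died away. In existing data, he should check whether switching peaks at 33.5 and 46.9 Hz are about as large as the condition difference. If so, nonharmonic noise and artifact rejection rates should decide acceptance.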